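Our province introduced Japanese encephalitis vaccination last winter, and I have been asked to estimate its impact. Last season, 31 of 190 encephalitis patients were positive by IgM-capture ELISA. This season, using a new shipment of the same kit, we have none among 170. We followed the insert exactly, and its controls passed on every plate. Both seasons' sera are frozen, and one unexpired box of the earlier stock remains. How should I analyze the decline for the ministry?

Most people would start by comparing the two proportions with Fisher's exact test. It would look convincing, but your reagents changed along with vaccination. Leaving aside false positives, the fraction testing positive is the true fraction multiplied by sensitivity, so a failed shipment would imitate a perfect vaccine.

Passing controls cannot settle this. Some are biotinylated IgM, which links the plate straight to streptavidin-enzyme and stays positive when antigen or detection antibody fails. How widespread that design is remains unknown, so check yours.

1. Treat this season's negatives as unverified. Ask what the positive and cutoff controls contain, or run them with and without antigen and detection antibody. Persistent signal means they skip those reagents.

2. Test 8 to 10 independently confirmed sera, from negative through weak to strong, on both shipments. Compare twofold dilution endpoints to expose smaller losses. This screens the lot, but a sensitivity estimate would need a larger panel.

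3. Retest this season's patients on a lot that passes, with a negative serum and a confirmed, consistently weak Japanese encephalitis IgM serum in every run. This matters most. Unless that serum reads positive, throw out the run. If you lack working kits, use another validated assay or a reference laboratory.

4. Plot that serum's optical density and ratio to cutoff by run and lot, setting limits at the mean ± 3 standard deviations of repeated good runs.

5. If the new shipment fails, substitute the earlier reagents one at a time to see which restores the known positive. Report no patient results from these mixtures. Inform the manufacturer, and revalidate whenever a component changes.

6. Compare the seasons using verified results only. Tell the ministry that early sampling and cross-reaction with dengue can still misclassify patients, and that a difference between two seasons may have causes besides vaccination.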